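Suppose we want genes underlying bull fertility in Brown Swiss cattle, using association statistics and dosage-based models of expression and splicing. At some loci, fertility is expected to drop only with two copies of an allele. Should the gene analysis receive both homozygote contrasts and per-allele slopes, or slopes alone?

Use both. At allele frequency q under Hardy-Weinberg proportions, dosage has variance 2q(1−q), the homozygote indicator has variance q²(1−q²), and their covariance is 2q²(1−q). Their squared correlation, approximately the signal a slope retains, is therefore 2q/(1+q).

Either allele could be recessive, so try both homozygote contrasts, keeping each variant's stronger result, signed toward the alternate allele. In this setting, S-PrediXcan and colocalization then yield genes at missed loci despite dosage weights. Check for inflation using simulated null traits preserving kinship, adopt empirical thresholds if needed, and pursue colocalizing survivors as candidates only.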